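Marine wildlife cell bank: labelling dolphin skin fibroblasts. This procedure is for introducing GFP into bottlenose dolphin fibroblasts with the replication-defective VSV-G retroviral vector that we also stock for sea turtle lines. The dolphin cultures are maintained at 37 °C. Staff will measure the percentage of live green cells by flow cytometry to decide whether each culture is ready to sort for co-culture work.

Infection needs its own temperature in loggerhead fibroblasts, which grow at 26 °C but receive genes from this vector much more efficiently during a night at 37 °C. Dolphin cells are mammalian and already live at 37 °C, which suits both vector uptake and the vector's enzymes. The ordinary procedure therefore applies.

1. Seed the cells a day ahead so that they are about half confluent at infection, because the vector requires cell division.
2. Add the vector under biosafety level 2 containment, since VSV-G also allows entry into human cells. Leave one well untreated to define background fluorescence.
3. Incubate overnight in the usual 37 °C incubator. There is no cool growth condition to compensate for, and extra heat would only risk injury.
4. Replace the medium to remove residual vector, then allow about three days for GFP to accumulate.
5. Run the cells with a viability dye, because dead cells can give misleading fluorescence. Sort cultures that contain enough live green cells, and expand them at 37 °C.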